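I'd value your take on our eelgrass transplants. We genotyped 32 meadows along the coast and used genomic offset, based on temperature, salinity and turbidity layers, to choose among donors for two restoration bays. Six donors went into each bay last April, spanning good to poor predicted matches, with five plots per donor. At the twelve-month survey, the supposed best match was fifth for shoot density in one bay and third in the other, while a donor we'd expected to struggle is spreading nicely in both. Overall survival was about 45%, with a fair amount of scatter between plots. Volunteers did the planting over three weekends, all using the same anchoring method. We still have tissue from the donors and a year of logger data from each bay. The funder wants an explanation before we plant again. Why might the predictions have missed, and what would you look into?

My best bet is that first-year density mostly reflects establishment, which offset doesn't measure. With five scattered plots per donor, the rankings may also be largely noise. I'd check these in order:

- Planting effects could mask donor differences. Model density against donor, bay, weekend, crew and depth, where separable. If donor intervals overlap widely, fifth versus third means little.
- The surprise donor may simply be vigorous, since it thrives in both bays. Compare heterozygosity and clonal richness from your genotypes, plus any records of shoot size, collection depth and holding time.
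- The layers may misrepresent your bays. Compare them with the loggers, especially for summer heat, and recalculate offsets if you can get comparable donor measurements. Improved rankings would implicate the layers.
- The model may omit what matters, such as sediment, wave exposure or wasting disease. Check whether losses cluster spatially, and sample sediment in good and failed plots.

Tell the funder that 45% survival is respectable for eelgrass, and that one year with six donors is a weak test of offset. Next time, plant three or four donors, favouring proven performers, in randomised blocks with every crew planting every donor. Put loggers in the donor meadows now, and resurvey existing plots after a second summer, since heat can reverse early rankings.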